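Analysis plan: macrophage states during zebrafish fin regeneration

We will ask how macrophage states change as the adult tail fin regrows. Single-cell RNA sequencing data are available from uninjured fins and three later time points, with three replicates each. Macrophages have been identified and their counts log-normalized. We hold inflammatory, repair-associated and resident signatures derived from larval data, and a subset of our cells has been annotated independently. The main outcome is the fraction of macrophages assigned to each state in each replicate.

**Rationale.** Adjusted Neighborhood Scoring (ANS) will be the primary method. Conventional scoring draws controls from expression bins, and the uppermost bin is too broad to represent the abundant markers within it. Each signature is consequently displaced by its own amount, whether or not the signatures overlap. Because macrophage states differ only modestly, the most inflated signature could absorb cells from the others and distort our outcome.

**Procedure.**

1. Macrophages from all replicates and time points will be scored together, so that changing controls cannot add differences between samples.
2. All genes will be ranked by their mean log-normalized expression in those cells.
3. The window size will be 100, and signature genes in the highest 50 ranks will be excluded as unmatchable. If a signature is left with few genes, we will expand it or shrink the window, always excluding ranks up to half the window size.
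4. For each signature in turn, its members will be withheld from the ranking, and a moving average of gene means will be calculated over that window size.
5. Each member's controls will be the window that differs least from it in mean expression.
6. Each cell's score will be S = (1/n) Σ (x − m), summed over the n retained genes, where x is a gene's expression and m is its controls' mean expression in that cell.
7. The greatest S will determine the label.

**Validation.** We will confirm that pooled scores average close to zero and inspect the annotated groups for a signature that dominates throughout. In those cells, balanced accuracy will be compared with that of ten-fold cross-validated logistic regression on the three scores. A much better regression will point to unequal scales. Poor performance by both will prompt new signatures, which matters because borrowed larval lists may transfer poorly to adults.

**Interpretation.** Scores depend on the pool's composition and will not be taken as proof that a state occurs. Continuous scores will accompany the fractions so that transitions remain visible.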